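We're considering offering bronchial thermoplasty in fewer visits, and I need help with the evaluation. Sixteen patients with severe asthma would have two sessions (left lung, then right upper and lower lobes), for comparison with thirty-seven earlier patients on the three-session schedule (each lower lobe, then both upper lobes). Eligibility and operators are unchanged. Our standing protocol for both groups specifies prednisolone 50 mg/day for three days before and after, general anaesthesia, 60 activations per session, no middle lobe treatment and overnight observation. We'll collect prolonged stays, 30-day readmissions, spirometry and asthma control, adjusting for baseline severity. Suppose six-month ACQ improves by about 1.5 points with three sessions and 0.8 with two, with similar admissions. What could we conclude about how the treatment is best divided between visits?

You could conclude very little about how best to divide the treatment, because the two groups would also receive different amounts of it. At 60 activations per session, three sessions deliver 180 activations and two deliver 120. The new schedule covers the same lobes with a third fewer.

That shortfall is large enough to matter. Thermoplasty acts locally on the airway wall, and each activation treats only a short segment, so fewer activations leave more airway untreated. This would push towards the smaller improvement you describe. The 0.7-point ACQ gap exceeds the usual 0.5-point threshold for clinical importance, but it could reflect the lower dose, the schedule or both. Adjusting for baseline severity will not separate them, and neither will adjusting for activations, since dose is completely tied to group. Similar admissions would also not establish that a full treatment is safe in two visits, because no session would have been any larger than before.

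At most, you could say that two sessions totalling 120 activations were associated with less improvement than three totalling 180, with considerable uncertainty given sixteen patients and historical controls.

To evaluate the schedule itself, amend the protocol so that total activations are comparable, about 90 per session on average, and record them by lobe. Larger sessions may cause more airway oedema and bronchospasm, so monitor early FEV1 falls and prolonged stays, with stopping rules agreed beforehand.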